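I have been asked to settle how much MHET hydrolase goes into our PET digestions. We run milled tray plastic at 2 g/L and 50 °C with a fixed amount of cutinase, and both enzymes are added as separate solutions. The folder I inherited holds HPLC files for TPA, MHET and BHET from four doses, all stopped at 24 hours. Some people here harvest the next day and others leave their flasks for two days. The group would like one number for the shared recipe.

Each of these measurements is the sum of two effects with different timing. The free helper can hinder the cutinase from the start, even at a low dose, perhaps by covering its cleft or competing for the plastic. Removing inhibitory MHET pays only once MHET would have built up. Conversion could therefore fall with dose at 24 hours and peak at an intermediate dose around 48. My inherited files cannot tell me what the two-day users need.

So I need time courses above all. I will hold the cutinase and solids at our usual levels and set helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. I will sample at 12, 24, 36 and 48 hours, and carry on if the mixtures are still catching up.

Conversion is 192.2 g/mol times the total moles of TPA, MHET and BHET, divided by the starting PET mass. Purity is TPA's share of those moles, and TPA yield is conversion times purity. I must keep these apart, because a cleaner chromatogram can come from less digested plastic.

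Next I will divide each conversion by the helper-free conversion from the same hour. Anything below one means net interference. I will choose a dose for each harvest time, accepting that the one-day answer may be zero, and confirm it in a fresh ratio series.

Two controls should explain what I see. A catalytically inactive helper will expose interference without MHET removal. A realistic MHET spike in helper-free flasks, subtracted from the products afterward, will show how much inhibition there is to relieve.

If the next-day users need both speed and purity, I can screen fusions against equimolar cutinase, varying linker and domain order, though many may fail.

Findings differ between labs, so our own curves must decide. The recipe will state the harvest time and solids loading beside each dose.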